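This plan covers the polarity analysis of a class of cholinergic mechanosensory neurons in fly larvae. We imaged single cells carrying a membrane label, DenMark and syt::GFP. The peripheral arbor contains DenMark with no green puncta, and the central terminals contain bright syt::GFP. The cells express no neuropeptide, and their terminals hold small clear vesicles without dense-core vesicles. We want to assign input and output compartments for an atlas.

We will assign polarity directly from the two markers. Missing syt::GFP can mislead in peptidergic neurons, where the reporter may follow dense-core vesicles and overlook clear-vesicle synapses. These cells have no such peptide pool, so their bright terminals are a fair positive control for the relevant vesicles.

We will outline each compartment from the membrane label, subtract background and measure both channels at fixed settings, excluding faint continuous axonal signal as transport. The atlas will list the peripheral arbor as input and the central terminals as output.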